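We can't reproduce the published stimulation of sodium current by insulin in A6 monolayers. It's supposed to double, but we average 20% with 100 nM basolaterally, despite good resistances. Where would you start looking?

I would start with what the cells see before the experiment. Serum and insulin-containing supplements activate the same PI3K pathway, so your baseline may already be stimulated. Compare your absolute amiloride-sensitive currents with the paper's: a high baseline points to prior stimulation, and a low one to poor ENaC expression.

1. If the baseline is high, remove serum and any insulin supplement overnight. Let the current settle for at least 30 minutes after mounting too, because handling and solution changes can stimulate it transiently.

2. If it is low, check steroid priming and maturity, since good resistance does not guarantee good sodium transport. Many protocols use 10 to 14 days or more on filters, and some add 0.1 to 1 µM aldosterone overnight. Match the paper's treatment and filter type, and use amphibian-strength solutions at 26 to 28 °C.

3. Less insulin may be reaching the cells than you think, because it dissolves poorly near neutral pH and sticks to surfaces. Make a fresh stock in 10 mM HCl, dilute it with 0.1% BSA as a carrier, and mix well beneath the filter. Keep bubbling gentle to avoid foaming.

4. The measurement may understate the effect. Follow the response for 45 to 60 minutes alongside a vehicle control, since rundown can hide a rise, and finish with 10 µM apical amiloride so that you calculate the change in sodium current alone. Match bath osmolality to the medium, as hypotonicity itself strongly stimulates A6 transport.

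For the next run, compare serum-fed and starved filters, each with and without aldosterone, using fresh insulin throughout. Once the response plateaus, raise insulin to 1 µM. A further large rise suggests poor delivery or reduced sensitivity. Test a spare filter with 10 µM forskolin to see whether amiloride-sensitive current can rise at all.

If forskolin works but insulin stays weak, thaw an earlier passage or request the authors' cells, because A6 subclones differ considerably in hormone responsiveness.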